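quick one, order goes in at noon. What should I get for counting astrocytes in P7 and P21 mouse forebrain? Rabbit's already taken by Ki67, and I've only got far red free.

Get goat anti-SOX9 (R&D Systems AF3075) and a cross-adsorbed donkey anti-goat Alexa Fluor 647. SOX9 labels astrocytes at both ages, and being nuclear, it's easy to count and score against Ki67.

Before noon, check that you have:

1. A donkey anti-rabbit secondary for Ki67. If yours was raised in goat, replace it, along with any other goat secondaries, because the anti-goat will bind them.
2. Normal donkey serum for blocking, since goat serum would cause the same trouble.

Start at about 1:500 from a 0.2 mg/mL stock, overnight at 4°C in 5% donkey serum and 0.3% Triton, with the secondary at 1:500. It generally tolerates the citrate retrieval used for Ki67.

SOX9 also labels ependymal cells and progenitors, so exclude the ventricular lining, subventricular zone, rostral migratory stream and dentate subgranular zone. Some oligodendrocyte precursors express it too, particularly at P7, so check the overlap with OLIG2 or, better, SOX10 on a spare section, as young astrocytes can also carry OLIG2.

If goat is ruled out, mouse anti-ALDH1L1 is my second choice, though it's harder to count and may need mouse-on-mouse blocking. I'd skip GFAP, which misses many grey matter astrocytes, and S100B, which is still coming up at P7 and would skew your age comparison.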